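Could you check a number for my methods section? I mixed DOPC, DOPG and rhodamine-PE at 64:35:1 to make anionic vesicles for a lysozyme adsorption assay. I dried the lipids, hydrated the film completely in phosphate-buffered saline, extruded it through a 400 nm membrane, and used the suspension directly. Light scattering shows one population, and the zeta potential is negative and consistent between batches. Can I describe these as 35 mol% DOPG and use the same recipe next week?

Yes, report them as nominally 35 mol% DOPG and keep the recipe. The starting ratio becomes misleading when small vesicles are fused inside fluorinated-oil droplets and then released, because that process retains DOPG much better than DOPC or rhodamine-PE. Your vesicles went directly from hydration and extrusion into the assay, and those steps cause no detectable shift in this mixture's proportions. You therefore have nothing to correct. Mix 64:35:1 again, and give the buffer, pore size, measured diameter and zeta potential in your methods as usual.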